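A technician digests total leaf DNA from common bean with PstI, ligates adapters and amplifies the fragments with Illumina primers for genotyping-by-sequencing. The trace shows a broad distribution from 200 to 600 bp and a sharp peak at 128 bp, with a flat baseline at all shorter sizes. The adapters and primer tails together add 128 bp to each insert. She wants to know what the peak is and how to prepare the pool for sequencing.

Library molecules arise when adapters flank an insert, so their amplified length here equals insert length plus 128 bp. Subtracting gives 128 − 128 = 0 bp of insert, as expected for two adapters joined directly.

This arithmetic can fail when primers copy unligated DNA. In bean PstI libraries, that apparently happens on mitochondrial DNA and yields a peak near 90 bp. This trace is flat there, so the ordinary reading of adapter dimer stands. Gel-select about 200 to 500 bp, confirm that the peak is gone, and sequence.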